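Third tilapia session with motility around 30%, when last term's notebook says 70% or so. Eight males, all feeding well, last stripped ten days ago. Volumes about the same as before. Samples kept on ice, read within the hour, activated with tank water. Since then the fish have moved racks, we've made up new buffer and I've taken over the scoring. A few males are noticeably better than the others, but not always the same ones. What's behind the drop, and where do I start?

My first bet is the change of scorer, with the new buffer close behind. Estimates by eye differ widely between people, and reading late or counting stuck cells pulls them down. The best males changing each time also suggests handling more than the fish.

Start with one session using three or four males. Split each sample into undiluted milt, the new buffer and a carefully remade batch (or the old one, if any survives). Activate them, film at ten seconds, and have both you and the previous scorer read the clips blind.

If they get 70% where you get 30%, it's scoring, so agree on timing and count 100 to 200 cells from video. If only the new buffer is poor, check its recipe, pH and osmolality, which should be near 300 mOsm/kg for a holding buffer. Sperm should stay still in it.

If everything is low, look at a drop before activation. Movement means urine or water got in, which is common in tilapia and would explain the shifting rankings. Empty the bladder, dry the papilla and keep watery fractions separate. If urine still gets in, try drawing milt straight into a syringe preloaded with buffer you've checked, since the damage can start within minutes. This may not help in tilapia, so compare it with dry collection from the same males. Also compare immediate and one hour readings, and try water from the old rack, because the move changed your activator too.

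Only then would I blame the fish. Check the new rack's temperature and water quality, and rest them for three weeks.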